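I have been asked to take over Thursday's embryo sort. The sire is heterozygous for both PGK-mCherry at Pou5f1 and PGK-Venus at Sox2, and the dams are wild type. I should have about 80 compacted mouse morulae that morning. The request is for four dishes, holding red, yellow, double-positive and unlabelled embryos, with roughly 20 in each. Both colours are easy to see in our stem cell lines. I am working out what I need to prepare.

I should move the final sort to about embryonic day 4.5 and predict each colour from its own host gene. Sharing PGK does not make the cassettes light up together. Strong zygotic expression begins around the 8-cell stage for Pou5f1 but only in blastocysts for Sox2, and the reporters can follow suit. Bright stem cells tell me little about morulae.

For each colour, the visible fraction is transmission probability times the fraction of carriers detectable. On Thursday that is about 0.5 × 1 for red and 0.5 × 0 for yellow. I would therefore expect 40 red and 40 dark embryos, with half of each dish carrying an unseen Sox2 cassette. Four classes of about 20 should emerge only after both onsets.

So I need medium for longer culture, numbered drops and some known noncarriers to set background. The timing evidence is qualitative, and fluorophore maturation could contribute, so I will follow individual embryos and genotype them afterwards. If well under half turn yellow, I will suspect that my unlabelled dish still holds carriers.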